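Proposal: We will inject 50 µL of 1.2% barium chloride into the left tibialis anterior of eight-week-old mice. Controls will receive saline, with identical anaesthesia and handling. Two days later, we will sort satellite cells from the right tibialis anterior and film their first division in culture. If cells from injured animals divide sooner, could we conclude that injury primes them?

Review: Handling stress is an obvious concern, but both groups share it. More interesting is the pairing of a large destructive dose with an early measurement on living cells. Such treatments can harm the cells being measured, so that damage passes for their normal response. In the injected muscle, 50 µL kills most satellite cells by 18 hours and delays division, which is why early studies there should use 10 µL.

That injury requires the cells to lie in the tissue flooded with solution. Yours come from the opposite leg, and any influence reaching them from afar is what you intend to measure. Keep the 50 µL and proceed. Earlier division would support the conclusion that this injury primes satellite cells at a distance.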